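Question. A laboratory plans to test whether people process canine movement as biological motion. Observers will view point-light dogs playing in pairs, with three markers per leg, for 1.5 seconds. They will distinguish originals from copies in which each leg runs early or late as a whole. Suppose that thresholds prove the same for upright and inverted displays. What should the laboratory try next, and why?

Model answer. The copies alter the relations between parts while preserving every part, so they may remain convincing members of the target's category. Making that category harder to recognise could then affect both alternatives equally, leaving them no harder to tell apart.

A dog with normally moving but mistimed legs may still look like a dog. Inversion would make both original and copy less doglike, and the laboratory could wrongly conclude that canine movement engages no orientation-sensitive processing.

With displays of fighting humans, whole-limb shifts give about equal thresholds in the two orientations, probably for this reason. Desynchronizing joints within limbs gives inverted thresholds about twice the upright ones. For dogs this is only a suspicion, so the next step is to pilot both schemes.

Choose three legs in every figure, and draw three random time offsets for each copy. In one condition, distribute them among each leg's three markers, reusing the same values in a fresh order for every leg. In the other, give each whole leg one of those values, which matches the total perturbation. Fit 75 percent thresholds separately for each orientation. If the original scrambling hid an inversion cost, the inverted-to-upright ratio should rise above one only when the legs are disrupted internally.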